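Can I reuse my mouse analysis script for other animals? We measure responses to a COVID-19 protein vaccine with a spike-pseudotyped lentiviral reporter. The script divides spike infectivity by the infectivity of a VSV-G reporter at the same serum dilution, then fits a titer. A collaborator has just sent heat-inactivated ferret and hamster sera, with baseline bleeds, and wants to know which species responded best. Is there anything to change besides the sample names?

Run unchanged, your script could make the ferrets look like poorer responders than they are. Their serum can neutralize VSV-G nonspecifically, even after heating and receptor-destroying enzyme. If half the VSV-G survives, a real spike infectivity of 35% becomes 70%.

Validate the control for each species. Keep VSV-G for mice, start with RdPro (a modified RD114 envelope) for ferrets, and try both for hamsters. Titrate several baseline and vaccinated sera against the candidates with your usual cells, backbone and treatment, including your most concentrated serum.

For each virus, calculate 100 × (serum well − background) / (no-serum well − background). You want values near 100%, within the spread of no-serum replicates, with no slope across dilutions. Set your pass criteria afterward. If both envelopes drop, check for toxicity or general inhibition.

If VSV-G drops and you have no alternative, remove the division. Normalize to no-serum wells and assess specificity with the matched baseline bleeds.

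The evidence is sparse and comes from influenza work, so let your pilot tell you whether these ferrets are affected and whether RdPro stays flat.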